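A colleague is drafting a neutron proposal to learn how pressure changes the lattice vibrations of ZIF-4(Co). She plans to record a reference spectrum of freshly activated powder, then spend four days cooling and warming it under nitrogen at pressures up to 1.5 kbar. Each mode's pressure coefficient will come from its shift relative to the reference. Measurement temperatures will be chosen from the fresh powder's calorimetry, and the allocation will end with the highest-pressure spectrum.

The schedule needs a return to ambient pressure. In the zinc analogue, kilobar nitrogen runs lastingly raise the transition by about 50 K, with changes starting within hours, and prolonged runs convert much of the powder to a dense polymorph. The cobalt framework could be vulnerable as well. Her difference spectra would then mix compression with a change of material, and her chosen temperatures might sample the wrong phase. If lingering nitrogen is what shifts the zinc transition, guest scattering could complicate her spectra too.

Before the beamtime, she should put a spare portion through the full pressure and temperature program, with wide ambient calorimetry and room-temperature diffraction on either side. A displaced or weakened peak, or extra reflections, would mark a new material. In that case she should choose temperatures from exposed-powder measurements, quantify the phases by diffraction and fit mode frequencies using pressurized spectra alone. The fresh reference belongs in the fit only if the powder recovers unchanged and the ambient frequencies follow the pressurized trend.

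I recommend submitting with that rehearsal and a final ambient spectrum added.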